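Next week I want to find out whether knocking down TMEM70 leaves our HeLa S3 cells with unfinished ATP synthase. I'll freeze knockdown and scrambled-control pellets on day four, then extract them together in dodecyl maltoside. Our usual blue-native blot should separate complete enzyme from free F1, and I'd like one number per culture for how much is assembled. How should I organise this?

The natural first move is to quantify the lower band and call it unassembled enzyme. But frozen HeLa S3 material in this detergent can show free F1 on blue-native gels anyway, probably through Coomassie detaching it from Fo. Counting F1 released by the method would make me underestimate assembly.

So I need one extract that shows the band, split between blue-native and high-resolution clear-native PAGE. Each 3–12% gel, with a 3% stack, gets 8 µg. I'll copy the entire clear-native recipe: no Coomassie, mixed anionic and neutral detergents in the cathode buffer, and one-tenth volume each of 50% glycerol and 0.1% Ponceau S in the sample. Then I'll blot for ATP5A and compare F1 relative to holoenzyme.

If the proportions match, I should look to the cells, the freezing or the extraction. If the F1 share drops on clear-native, that points to a blue-native artefact, and I'll try clear-native first for scoring the knockdown.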